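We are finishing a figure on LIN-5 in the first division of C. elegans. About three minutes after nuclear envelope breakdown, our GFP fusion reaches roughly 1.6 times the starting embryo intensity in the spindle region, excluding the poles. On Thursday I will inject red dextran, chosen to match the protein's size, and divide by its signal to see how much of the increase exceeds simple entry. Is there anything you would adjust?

Your 1.6-fold signal is small enough for dextran to erase, because dextran also accumulates there, with similar timing across sizes. Inject nonreactive rhodamine-labeled polyethylene glycol (PEG) instead, at least three hours before imaging. The evidence favoring PEG is sparse, so first verify that it stays outside intact pronuclei and then settles near cytoplasmic brightness. Normalize each channel's spindle intensity to its embryo mean before pronuclear growth, and divide LIN-5 by PEG once PEG plateaus. Anything reliably above one exceeds passive entry. Show both curves, and recheck the tracer if the correction is large.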